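Someone imaging calcium through a mouse's skull would naturally take a quick brightening at the start of a run for neural activity. Yet I read that calcium-insensitive fluorescent protein can brighten too. Blood absorbs the light, and overlying vessels possibly narrow and let more through.

Microbiologists meet the reverse error in brown wood hydrolysate. Bacteria can lighten the liquid, probably by breaking down its components, so lost colour cancels added cloudiness and growth reads low. In both cases, the specimen has optical properties of its own, and they get booked to the thing being measured.

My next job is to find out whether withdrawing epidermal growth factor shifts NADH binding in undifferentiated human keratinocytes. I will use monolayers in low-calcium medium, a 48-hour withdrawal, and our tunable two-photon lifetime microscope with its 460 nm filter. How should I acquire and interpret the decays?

My counterpart to the blood and the brown liquid is keratin, although it emits light where they absorb it. It is plentiful even before differentiation, and its 1.5 ns decay would pass for bound NADH in a perfectly good biexponential fit. If withdrawal increased keratin, I would report extra binding.

I can't spin this background off and read it separately, as with a culture's liquid, or mask it, since it overlaps mitochondria. I'll excite at 740 nm, because interference happens to rise sharply from about 780 nm. First I'll sweep 725–810 nm on my cells and on fibroblasts, to check that 740 lies below the rise. I'll also blot for keratin with and without growth factor, and try silencing keratin 14 beside a non-targeting control. My amplitude ratio will be labelled apparent.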